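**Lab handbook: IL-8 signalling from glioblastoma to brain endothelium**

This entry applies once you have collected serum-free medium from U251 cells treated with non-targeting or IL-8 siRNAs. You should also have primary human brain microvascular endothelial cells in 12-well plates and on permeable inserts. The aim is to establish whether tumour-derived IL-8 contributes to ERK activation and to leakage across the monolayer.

Steps 2 to 4 matter most. Undiluted medium can hide a successful knockdown, probably because residual IL-8 and factors such as Gro-α and VEGF saturate the endothelial response.

1. **Measure IL-8 by ELISA for several independent siRNAs.** This confirms that the medium itself is depleted.
2. **Titrate the control medium.** Test it undiluted and at 1:5, 1:20, 1:50 and 1:100, continuing until the response falls. Include knockdown medium if you have enough. Potency varies with cell density, volume and conditioning time.
3. **Fix a dilution for each readout before independent replicates.** The control should sit just below its plateau and well above baseline, where losing ligand can visibly lower the signal. Already submaximal medium needs no dilution.
4. **Dilute both media identically.** Start at 1:20, mixing 50 µL with 950 µL serum-free medium per well, and scale for inserts. This figure comes from a single cell pairing, so your titration overrides it. Warm the mixture and replace all the starvation medium, since leftover liquid changes the dose.
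5. **Measure early.** Lyse for phospho-ERK at 5 minutes. Read passage of 40 kDa FITC-dextran (1 mg/mL) after about an hour of treatment. VE-cadherin can leave junctions within 5–15 minutes and largely return by 30, so long preincubations risk missing the effect.
6. **Add back recombinant IL-8.** Match the concentration in diluted control medium. Rescue ties the lost response to IL-8.
7. **Block the pathway independently.** Compare with a neutralising antibody and with CXCR2 silencing or 200 nM SB225002 given 45 minutes beforehand. Stronger inhibition at the receptor suggests residual IL-8 or another CXCR2 ligand. Expect some phospho-ERK to persist, because ERK has many inputs.
8. **Report the dilution and any undiluted result.** An effect demonstrates a contribution at that dose, without establishing that IL-8 is required at full strength or in a tumour.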